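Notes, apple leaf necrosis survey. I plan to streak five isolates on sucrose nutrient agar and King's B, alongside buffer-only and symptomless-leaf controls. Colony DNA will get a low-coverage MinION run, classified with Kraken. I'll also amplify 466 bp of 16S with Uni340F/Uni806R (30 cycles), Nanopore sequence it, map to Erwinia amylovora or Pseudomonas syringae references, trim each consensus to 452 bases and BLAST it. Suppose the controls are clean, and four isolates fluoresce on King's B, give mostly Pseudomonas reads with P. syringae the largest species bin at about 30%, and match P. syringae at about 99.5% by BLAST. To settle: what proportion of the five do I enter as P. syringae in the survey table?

I picture a cell lifted from a necrotic leaf onto King's B. It divides, runs short of iron and secretes pyoverdine. P. syringae does that, but so do many leaf residents of the P. fluorescens group. Those can flourish on nutrients leaking from dead tissue, so a clean symptomless leaf doesn't exclude them. Growth and transfer won't change the cell's identity, which leaves me asking whether its DNA is read finely enough to reveal it.

After lysis, less than a third of its 16S gene gets copied. A 99.5% match over 452 bases means about two differences, and distinct Pseudomonas species can differ that little, or not at all, across this stretch. The ambiguity is therefore as large as the distinction I need. Offered only Erwinia or P. syringae as references, any pseudomonad's reads will settle on P. syringae, and even a perfect consensus won't add the missing resolution.

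Could Kraken rescue the call? Each genomic fragment is assigned according to the relatives in the database, with shared sequence left at genus level or above. A true P. syringae could give a modest species bin because of shared sequence and read errors. But a poorly represented relative could also give 30% to a heavily sequenced species such as P. syringae. Being the largest bin doesn't separate those cases, so my three observations agree securely only on the genus.

I won't enter 80% as P. syringae. I'll enter four of five (80%) as fluorescent Pseudomonas, species unresolved, with none yet confirmed as P. syringae. Oxidase, arginine dihydrolase and the remaining LOPAT tests would quickly screen out many lookalikes. The species proportion has to wait for gyrB, rpoD or cts sequences compared with type strains, or assembled genomes meeting roughly 95–96% average nucleotide identity.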